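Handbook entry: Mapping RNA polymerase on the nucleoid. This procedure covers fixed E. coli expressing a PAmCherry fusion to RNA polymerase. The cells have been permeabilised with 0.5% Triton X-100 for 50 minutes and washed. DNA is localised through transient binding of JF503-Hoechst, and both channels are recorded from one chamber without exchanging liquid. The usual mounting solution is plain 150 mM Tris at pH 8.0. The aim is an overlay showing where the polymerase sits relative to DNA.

Plain buffer is a needless sacrifice when a rhodamine–Hoechst probe is imaged alone in PBS. In that case, 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0 gives brighter events of similar length. This sample also contains PAmCherry, which reducing buffers can impair, so the usual thiol-free solution is correct.

1. Mount the cells in 150 mM Tris at pH 8.0. Both labels work in it, and the overlay depends on detecting both.
2. Add JF503-Hoechst at 400 pM and increase towards 800 pM only while spots stay separate. The best level varies with fixation and growth conditions.
3. Record the PAmCherry channel first with gentle photoactivation. This spares it from bleaching during the long DNA acquisition.
4. Take 10,000–15,000 DNA frames with inclined illumination at 1–5 kW/cm². Use 20–30 ms exposures, since binding lasts about 20–50 ms.
5. Estimate nearest-neighbour precision before merging, because the estimate relies on repeat sightings in adjacent frames.
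6. Merge consecutive localisations so that each event counts once, then correct drift and register the channels.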